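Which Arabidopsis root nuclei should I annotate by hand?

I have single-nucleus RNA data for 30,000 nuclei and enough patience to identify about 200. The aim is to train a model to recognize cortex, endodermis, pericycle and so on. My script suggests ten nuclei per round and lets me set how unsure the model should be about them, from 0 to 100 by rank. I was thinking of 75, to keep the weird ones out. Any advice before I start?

Set it to 100. You might expect 75 to retain part of the benefit, but on doublet-filtered expression data it tends to fall below plain random selection. Taking the most uncertain examples generally comes out ahead of both. Possibly the rare types and hard boundaries sit in the tail you would keep skipping, though that explanation hasn't been tested.

Deal with the weird nuclei by running doublet removal first and vetoing individual suspects as they appear. Seed the model with about 20 nuclei, taking the strongest marker expresser for each expected type in rotation. Use a random forest on roughly 20 principal components. Each round, rank the unlabeled nuclei by the entropy of their class probabilities, H = −Σ p log₂ p, annotate the top ten, and retrain. Watch for expected types that never turn up.

This assumes reasonably clean data and dependable labels. To learn the gain in roots, replay the procedure on an annotated atlas against 200 random picks, comparing held-out balanced accuracy across about ten splits.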